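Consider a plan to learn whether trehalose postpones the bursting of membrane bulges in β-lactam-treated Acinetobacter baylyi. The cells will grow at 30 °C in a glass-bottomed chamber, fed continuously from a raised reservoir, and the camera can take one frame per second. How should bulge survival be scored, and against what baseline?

The feed carries liquid past weakly held objects, which may be dislodged and then counted as though undisturbed. Rinsing a printed array of gene-delivery spots similarly increases contamination between spots, possibly by moving vector or cells.

Here the movable object is the bulge. In E. coli, flow can detach bulges, which cease growing and linger, probably contributing to the longer lifetimes under perfusion. The same should be suspected in Acinetobacter, where it would exaggerate any benefit of trehalose.

Use a trehalose-free run as the baseline, with the same chamber, flow, drug and medium switch, instead of agarose pads. Follow each bulge, treating detachment as an outcome that competes with rupture. Report its frequency, give lifetimes with and without detached bulges, and check whether the longest survivors stopped growing upon separation.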